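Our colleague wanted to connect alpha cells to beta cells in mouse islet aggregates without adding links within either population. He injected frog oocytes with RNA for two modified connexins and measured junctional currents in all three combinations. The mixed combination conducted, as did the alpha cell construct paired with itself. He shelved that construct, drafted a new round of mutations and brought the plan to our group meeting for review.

We advised taking the construct off the shelf. An engineered connexin can conduct against itself in oocytes while showing no detectable self-coupling in mammalian cells or animals. Since he will use mouse tissue, mammalian results should determine whether new mutations are needed.

He should perform dual patch clamp in HEK cells with both Cx43 and Cx45 knocked out, because native junctions can hide added current. He needs about ten pairs each for the mixed combination, both self-pairings and untransfected cells. From a holding potential of −45 mV, he should step one cell from −160 to +70 mV. He can then compare junctional currents at the largest voltage difference with the untransfected group, using rank-sum tests corrected for multiple comparisons.

The construct goes forward if it reaches the membrane, the mixed combination conducts and both self-pairings sit at background, with enough precision to exclude a meaningful leak. Unwanted coupling in these cells would justify his mutations. That remains possible, since the disagreement between hosts is documented for a single variant and its cause is unknown.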